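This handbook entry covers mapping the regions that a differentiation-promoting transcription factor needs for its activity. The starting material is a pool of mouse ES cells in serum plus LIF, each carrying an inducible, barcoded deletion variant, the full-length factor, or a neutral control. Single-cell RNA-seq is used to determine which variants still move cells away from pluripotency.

Most people would first allow several days for differentiation, but this depletes the most active variants, whose cells divide more slowly and die more often.

1. Harvest about 24 hours after induction, because potent factors have already changed expression by then.
2. Confirm the timing beforehand with full-length and control lines, since it is untested for variants. Record markers, counts, and death at 12, 24, 48, and 72 hours, and use the earliest clear response.
3. Retain early hits that later dwindle and retest them individually, because their loss may reflect activity.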